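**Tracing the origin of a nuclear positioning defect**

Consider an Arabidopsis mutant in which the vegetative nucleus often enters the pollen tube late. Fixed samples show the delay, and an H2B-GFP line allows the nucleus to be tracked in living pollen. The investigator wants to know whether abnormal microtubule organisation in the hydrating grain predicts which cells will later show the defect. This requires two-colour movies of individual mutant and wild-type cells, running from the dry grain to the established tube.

The comparison depends above all on a reporter that reveals microtubules before germination. Tagged tubulin is largely diffuse in Arabidopsis grains, even when a pollen isoform is expressed from its own promoter in its own mutant. Both genotypes could therefore look alike, and an early defect would be missed. EB1 fusions are no remedy. The MAP4 microtubule-binding domain (MBD) labels both stages and is used as follows.

1. Assemble LAT52::mCherry-MBD in a binary vector, with mCherry at the N-terminus. Establish the domain's source first, since the usual domain is mammalian but the pollen marker has been attributed to Arabidopsis.
2. Transform wild-type plants. Choose a moderately fluorescent line showing filaments in grains as well as tubes, and make it homozygous.
3. Compare both stages with anti-β-tubulin immunofluorescence of wild-type pollen. Reject lines with excessive bundles.
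4. Verify normal germination, tube growth rate and fertility, and loss of filaments after about 15 minutes in 1.5 μM oryzalin. Healthy growth alone is insufficient, because elongation scarcely requires microtubules.
5. Cross the same insertion, together with H2B-GFP, into the mutant, retaining wild-type siblings as controls.
6. Begin imaging dry grains in a humid dish, then add germination medium containing 0.5% agarose. Diffuse signal is normal before wetting.
7. Score first assembly, cage formation and microtubule entry into the tube, and relate each to nuclear entry in the same cell. In wild type, expect faint filaments around the vegetative nucleus and sperm cells within one to two minutes, a central cage later, and entry when the tube is roughly 6.5 μm long.

Support for this marker is mainly qualitative and in vitro, and findings vary between laboratories. MBD may also favour certain microtubules or alter their dynamics. Confirm any difference between genotypes by immunostaining pollen that lacks the reporter.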